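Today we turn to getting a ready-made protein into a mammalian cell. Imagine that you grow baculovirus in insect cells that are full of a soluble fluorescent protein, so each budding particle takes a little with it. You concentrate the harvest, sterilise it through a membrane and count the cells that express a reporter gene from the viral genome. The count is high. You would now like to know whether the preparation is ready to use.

A reporter titre counts delivered genomes, and a particle can lose its protein yet still deliver its genome. Filtering concentrated virus can cripple protein delivery while hardly touching that count, possibly by tearing the envelope. That last step was therefore a mistake. Filter the dilute supernatant at 0.45 µm, concentrate afterwards, and stay aseptic without filtering again. To judge any handling step, give cells treated and untreated virus at equal, non-saturating transducing doses, and compare their cargo fluorescence four to eight hours later.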